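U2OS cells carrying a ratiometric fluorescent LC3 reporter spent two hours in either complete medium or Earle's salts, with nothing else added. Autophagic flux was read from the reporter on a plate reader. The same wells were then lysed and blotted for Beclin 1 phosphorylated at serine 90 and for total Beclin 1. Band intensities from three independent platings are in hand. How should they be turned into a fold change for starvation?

Start with what produces each band. If a lane holds an amount B of Beclin 1, of which a fraction f is phosphorylated, the background-subtracted phospho signal is a × f × B and the total signal is b × B. The constants a and b describe antibody response within the linear range.

Dividing gives P = (a/b) × f, which removes loading. On a single blot, a/b also cancels between lanes:

P(starved)/P(fed) = f(starved)/f(fed).

This measures starvation provided that the fed wells represent the resting state. That condition can fail when flux is measured with bafilomycin A1. At 100 nM for 3 hours, the drug raises S90 phosphorylation even in fed cells, probably through reactive oxygen species, and so enlarges the denominator.

Here, flux came from a reporter, and the wells held only medium or salts. The denominator has no drug contribution, so the ordinary ratio stands. Compute it for each plating, then report the geometric mean and the three individual values alongside the reporter readings.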